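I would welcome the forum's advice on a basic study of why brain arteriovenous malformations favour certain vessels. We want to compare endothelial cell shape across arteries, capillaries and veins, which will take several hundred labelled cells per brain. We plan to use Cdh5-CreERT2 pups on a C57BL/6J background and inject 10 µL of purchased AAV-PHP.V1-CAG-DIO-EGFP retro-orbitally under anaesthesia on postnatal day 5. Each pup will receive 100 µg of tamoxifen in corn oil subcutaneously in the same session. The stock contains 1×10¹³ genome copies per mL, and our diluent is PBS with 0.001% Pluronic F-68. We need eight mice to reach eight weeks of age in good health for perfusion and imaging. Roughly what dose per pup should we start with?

Your stock sets the ceiling: 10 µL is 0.01 mL, and 0.01 × 10¹³ gives 10¹¹ genome copies. You need only a tiny fraction of the brain's endothelial cells, with visible gaps between them, so undiluted virus could make outlines harder to trace.

Would a lower dose leave too few? Adult labelling is an imperfect guide, because endothelial cells are still dividing at day 5 and will dilute the episomal vector. Loss may be greater in capillaries and veins than in arteries, so a pup that looks well labelled early could disappoint at eight weeks. That argues against an extremely low dose, although your modest cell requirement leaves considerable room.

The strain is not an obstacle, since C57BL/6J carries the permissive form of LY6A, the receptor this capsid uses. Giving tamoxifen in the same session could miss genomes that become double stranded late, but its activity persists for days after an oil injection, and partial recombination suits sparse labelling.

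Survival would be a serious concern if the vector carried a lesion-driving gene, because even rare transduced cells could cause bleeding. Yours carries only EGFP, and 100 µg of tamoxifen is generally tolerated at this age, so neither calls for a drastic reduction.

I would start at about 1×10¹⁰ genome copies per pup. Dilute one part stock with nine parts of your diluent, giving 10¹² per mL, and inject 0.01 mL. I am fairly confident the mice will stay healthy, and moderately confident of several hundred separable cells per brain, as the best dose could be threefold higher or lower. Inject ten to twelve pups to cover missed injections and ordinary losses, and count labelled cells by vessel class in the first eight-week brain before committing further litters.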